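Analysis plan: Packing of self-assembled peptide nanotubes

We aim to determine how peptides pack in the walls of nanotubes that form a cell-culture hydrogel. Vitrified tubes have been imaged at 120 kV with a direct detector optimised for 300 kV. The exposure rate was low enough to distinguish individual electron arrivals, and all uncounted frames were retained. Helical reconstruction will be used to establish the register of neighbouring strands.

Conventional counting reduces every arrival to its centre of mass, which misplaces the broad events common at this voltage. Low-intensity charge, thought to be backscattered, draws that centre away from the true arrival point. For broad events, we therefore expect the maximum pixel to outperform the centre of mass, and an evenly filled footprint to outperform both.

**Calibration.** Events will be defined as connected pixels above threshold in gain-corrected frames. Each size class will be reconstructed from the same number of events, with identical tube segments and alignments. The size at which half-map Fourier shell correlation (FSC) falls steeply will mark the start of the large class, provisionally five pixels.

**Primary counting rule.** A large event spanning N pixels will contribute 1/N to each, limiting the fine-scale noise it introduces. Smaller events will retain sub-pixel centroids. As a sensitivity check, we will assign shares of I^p/ΣI^p, where I is pixel intensity, comparing our default of p = 0 with p = 1.

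**Fallback.** Should storage require one coordinate per electron, large events will be tagged and placed at their maximum pixel. The Fourier transform of their image will be multiplied by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)] before the two classes are added. Here NPS denotes the noise power spectrum, and SNR is 2FSC/(1 − FSC) at matched counts.

**Validation.** The expected ranking has not been established across detector models, so we will compare all three rules on our large events. We will then plot the full dataset's SNR relative to centroid-only counting against spatial frequency, leaving alignments unchanged. Any advantage should grow towards Nyquist, even if nominal resolution barely moves.

**Final reconstruction.** Motion correction, segment selection and helical refinement will all be repeated on the recounted movies to capture improvements in alignment. Strand register will be assigned only where the density supports it, as recounting cannot remove chromatic aberration.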